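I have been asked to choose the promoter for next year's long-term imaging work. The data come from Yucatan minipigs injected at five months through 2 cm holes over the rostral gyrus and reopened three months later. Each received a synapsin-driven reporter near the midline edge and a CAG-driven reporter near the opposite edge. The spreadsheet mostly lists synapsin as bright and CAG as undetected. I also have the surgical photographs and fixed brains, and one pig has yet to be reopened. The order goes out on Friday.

Choosing synapsin from this sheet would assume that we actually saw the CAG sites. Those were all lateral. In young Yucatans, skull remodeling covers lateral cortex within about one to three and a half months while medial cortex stays exposed, so two equally durable promoters could produce these entries.

First I will match the vessels between each pair of surgical photographs. Any site that maps beyond the later rim gets recoded as unobserved, and I will look for its label in sections of the fixed brain. In the last pig, we will image medially, trace the vessels to the lateral rim, extend the hole, resecure the silicone disk, and check fluorescence. Only tissue that is correctly located and still dark can count against CAG. The order must wait for that.

Future comparisons will have both constructs in the medial half, spaced front to back, with positions swapped between animals. Since the shift is known only qualitatively, I will also ask for site-to-rim distances at both operations.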